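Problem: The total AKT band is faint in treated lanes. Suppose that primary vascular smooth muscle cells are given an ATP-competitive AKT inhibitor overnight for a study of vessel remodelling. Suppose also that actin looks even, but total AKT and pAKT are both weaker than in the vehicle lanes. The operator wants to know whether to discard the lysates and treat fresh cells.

Keep the lysates while you investigate. Long exposure to this drug class reduces the total AKT signal in some cells, and with even actin, a drug response is a reasonable suspicion here. Lower pAKT does not establish failure either. Although these inhibitors usually raise it, GSK690693 lowers it in pulmonary artery smooth muscle cells.

1. Probe for pS6 and for pPRAS40 or pGSK3β. You need the direct substrate because other pathways also feed S6.

2. Divide each band by its lane's actin, and express that value relative to matched vehicle. Avoid judging by pAKT/total AKT alone, which can hide a fall in both bands.

3. Repeat the same exposure about three times independently, with a viability assay, to set cutoffs and learn which way each AKT band moves.

4. If your hunch is that the protein itself has gone, test it with another antibody that binds far from the phosphorylation sites.

The best opening bet is to let the downstream bands decide. Pass these evenly loaded samples if pS6 and the direct substrate are both down, and apply that rule to samples with steady total AKT too.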